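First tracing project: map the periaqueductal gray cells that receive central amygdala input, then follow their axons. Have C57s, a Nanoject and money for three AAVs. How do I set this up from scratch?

I'd put AAV1-Cre in the central amygdala (CeA) and a Cre-dependent reporter in the ipsilateral PAG. High-titer AAV1 crosses to postsynaptic cells, and the reporter then fills their axons. It also travels retrogradely, and some ventrolateral PAG and dorsal raphe cells project to CeA, so build in a control for that.

1. Buy AAV1-hSyn-Cre at 1 × 10^13 vg/mL or higher, AAV8-DIO-EYFP for axons, and a Cre-dependent synaptophysin-mRuby to distinguish terminals from passing fibers. Store small aliquots at −80 °C.

2. With approvals and surgical training in place, practice with dye in two or three adults. From bregma, start around AP −1.2, ML 2.7, DV −4.6 mm for CeA, and AP −4.6, ML 0.5, DV −2.8 mm for ventrolateral PAG. Watch for the sinus over PAG.

3. Inject 50 to 80 nL of undiluted Cre virus into CeA through a 20 to 30 µm tip, in small pulses averaging 20 nL/min. Wait ten minutes before withdrawing. Cre alone is invisible, so include a little far-red CTB to mark the site.

4. In the same surgery, put 150 to 200 nL of the mixed reporters into PAG, each at roughly 3 × 10^12 vg/mL.

5. Plan on six to eight mice, since some injections will miss, plus two receiving only the reporters to check for leak.

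6. Perfuse at four weeks, cut the whole brain at 50 µm, and stain for GFP to reveal fine axons. Confirm both injection sites before mapping.

The CTB also flags PAG cells projecting to CeA, so count its overlap with EYFP, treating that as a minimum estimate. Labeling can be mostly anterograde despite a return projection, but this varies, so check by tracing CeA terminals with BDA in two or three extra mice. Within the reporter's spread, EYFP cells that follow the terminals rather than the CTB cells support anterograde labeling, provided those two patterns differ. If overlap is substantial and the direction remains unclear, add retrograde Flp in CeA and switch to a Cre-on/Flp-off reporter, which reduces the retrograde contribution. For firm evidence of a particular pathway, express ChR2 in CeA and record inhibitory currents in PAG cells back-labeled from the target.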